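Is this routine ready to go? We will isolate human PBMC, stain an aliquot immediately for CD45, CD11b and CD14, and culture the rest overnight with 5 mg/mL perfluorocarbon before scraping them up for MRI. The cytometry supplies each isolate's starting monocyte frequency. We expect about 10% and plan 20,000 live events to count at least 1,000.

**Best answer:** A workflow combining treatment with collection can undercount anything that the treatment diverts into waste. Crosslinking does this to a fragment of the protein FMRP, probably by forming networks that a clearing spin removes. Overnight perfluorocarbon labeling can similarly leave the measured CD11b+CD14+ fraction around 8- to 17-fold lower despite good viability, perhaps through sticking to flasks or internalizing CD14.

Both routes require the counted cells to have met the emulsion. Yours are stained straight after isolation and encounter neither label nor flask, so nothing that happens overnight can alter their count.

Run it as written. Your 20,000 events should include about 2,000 monocytes, enough to report the starting frequency.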